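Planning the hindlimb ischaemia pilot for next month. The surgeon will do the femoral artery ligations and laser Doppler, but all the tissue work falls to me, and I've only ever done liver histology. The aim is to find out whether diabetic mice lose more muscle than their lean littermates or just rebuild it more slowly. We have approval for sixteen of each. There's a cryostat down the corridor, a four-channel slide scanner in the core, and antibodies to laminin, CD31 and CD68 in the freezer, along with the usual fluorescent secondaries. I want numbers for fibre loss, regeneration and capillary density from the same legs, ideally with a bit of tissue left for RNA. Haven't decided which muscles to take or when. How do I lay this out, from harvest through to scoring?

I'd harvest eight mice per group at day 4 for fibre loss and eight at day 21 for rebuilding. More early necrosis in diabetics suggests greater loss (or slower clearance), while equal necrosis with poorer recovery points to slower repair.

1. Take tibialis anterior and gastrocnemius from both legs, using the unligated side as the control. Weigh them, and get the postoperative Doppler readings to confirm comparable ischaemia. Make tibialis your primary muscle, since it is easier to section whole.

2. Halve each across the mid-belly and snap-freeze one half for RNA, always the same end because damage is patchy.

3. Mount the other half upright on cork with minimal OCT. Freeze it unfixed for 20 seconds in isopentane cooled with liquid nitrogen, and store at -80°C. Practise on spare legs, because wet or slowly frozen muscle fills with ice holes.

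4. Cut 10 µm cross-sections at -20°C, at three levels about 500 µm apart, keeping a slide for H&E.

5. Fix sections in 4% paraformaldehyde for ten minutes. Stain one set with DAPI, laminin, CD68 and fluorescent anti-mouse IgG, which marks permeable fibres because they take up the animal's own IgG. Check that neither primary is mouse-raised, and use an anti-mouse adsorbed against rat. Stain adjacent sections with DAPI, laminin and CD31, trying cold acetone fixation if CD31 is weak.

6. Scan whole sections at fixed exposures, segment on laminin with Cellpose or MuscleJ, and score blind, treating each mouse as one replicate.

For loss, report percentage necrotic area at day 4, counting IgG-filled fibres that are misshapen or surrounded by infiltrate, plus macrophage-invaded ones. Score IgG-positive fibres with normal size and shape, peripheral nuclei and no infiltrate separately as leaky, since they may survive. Diabetes may or may not increase leakiness, so check both groups. If such fibres are common, examine that region at day 21: full-sized fibres with peripheral nuclei suggest survival, and central nuclei indicate regeneration.

For regeneration, measure the proportion and minimum Feret diameter of centrally nucleated fibres at day 21, plus total fibre number. Report capillaries per fibre as well as per mm², since atrophy alone inflates density.

Diabetic muscles often start smaller, so normalise size and mass to the opposite leg. Also check necrosis against H&E, as IgG and macrophages may not reach an unperfused core.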